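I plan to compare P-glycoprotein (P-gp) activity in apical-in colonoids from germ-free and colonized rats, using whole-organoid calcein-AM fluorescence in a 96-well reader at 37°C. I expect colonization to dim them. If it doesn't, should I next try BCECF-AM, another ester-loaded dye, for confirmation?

Best answer: Both probes depend on one processing step. A treatment that shifts a shared step moves both readings, so agreement proves little. In fly wings, overactive growth signalling lowers two readouts of the regulator Yorkie without detectably inhibiting it, possibly through a death-promoting response affecting both.

Here esterases light up both dyes, and faster cleavage would falsely confirm weak pumping. Mouse colonization can strongly induce carboxylesterases alongside P-gp, probably brightening colonoids despite more pump. Suspect this in rats, and check calcein-AM hydrolysis per unit lysate protein. Your reader also counts dye pumped into the lumen, so brightness cannot rank the groups.

Try rhodamine 123 instead, since it needs no activation. Image its accumulation in lumen relative to epithelium, with and without tariquidar, and compare the inhibitor-sensitive part.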